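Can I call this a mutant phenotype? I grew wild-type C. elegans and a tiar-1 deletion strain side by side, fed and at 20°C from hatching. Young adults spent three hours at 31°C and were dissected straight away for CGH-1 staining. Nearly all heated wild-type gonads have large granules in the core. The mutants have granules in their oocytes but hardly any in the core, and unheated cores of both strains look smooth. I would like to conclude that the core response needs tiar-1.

This pattern arises because core granules and oocyte granules have different requirements, so an animal can lose one kind and keep the other. Losing tiar-1 does that. So does growing worms at 24°C, which nearly abolishes large core granules even in wild type. A mutant raised warm would therefore be hard to interpret.

Your strains both lived at 20°C from hatching, and the wild type beside the mutant responded properly. Rearing temperature does not explain the difference, and your reading is the right one.

Go ahead and quantify it. Code the slides, classify each core as having large, small or no granules, and leave out the perinuclear P granules. Use the same size cutoffs for both genotypes and tally oocytes separately. Report the proportion of animals in each class across independent repeats, along with the unheated controls.

You can then state that tiar-1 is needed for large CGH-1 granules to form in the core under this heat treatment. Any claim about fertility or embryo survival needs its own measurement.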